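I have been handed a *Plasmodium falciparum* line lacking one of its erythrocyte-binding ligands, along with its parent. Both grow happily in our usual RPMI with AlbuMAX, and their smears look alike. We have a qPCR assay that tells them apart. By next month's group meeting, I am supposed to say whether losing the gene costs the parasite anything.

What would I conclude from a draw in our usual medium? I could only say that the gene matters little in AlbuMAX. A ligand knockout can look almost healthy there and pay a cost many times larger in human serum, and extra AlbuMAX replicates would never reveal it. So I need both media running side by side.

I'll split one RPMI base, adding 0.5% AlbuMAX II to half and 10% compatible, non-immune serum to the rest. Each line gets two cycles alone in each medium first, or I might measure the shock of switching. Then I'll mix synchronized rings 1:1 in replicate wells, keeping red cells, lots and handling constant.

I should sample at mixing and every cycle for seven cycles, since a loser can vanish quickly. After calibrating the qPCR on known mixtures, I'll regress ln[p/(1−p)] on cycle number, where p is the quantifiable knockout fraction. Minus the slope is the cost. I'll present both costs and the cycle-by-medium interaction.

Evidence across ligands is thin, so mine may show no gap. If the media agree closely, follow-up can stay in AlbuMAX.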